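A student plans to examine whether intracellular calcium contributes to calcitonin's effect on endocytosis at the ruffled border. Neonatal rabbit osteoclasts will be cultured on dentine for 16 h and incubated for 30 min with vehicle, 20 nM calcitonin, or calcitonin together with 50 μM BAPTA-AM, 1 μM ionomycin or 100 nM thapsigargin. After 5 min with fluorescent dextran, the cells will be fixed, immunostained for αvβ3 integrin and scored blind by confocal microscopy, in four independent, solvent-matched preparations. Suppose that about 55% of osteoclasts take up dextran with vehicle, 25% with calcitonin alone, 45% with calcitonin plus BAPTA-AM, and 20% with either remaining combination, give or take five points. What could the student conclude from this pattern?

I'll start with the size of the effects. Calcitonin lowers the fraction of dextran-positive osteoclasts by about 30 points, and BAPTA-AM restores about 20 of them, both well beyond the stated scatter. Ionomycin and thapsigargin lower it by only another five points, which I can't distinguish from calcitonin alone.

Could the drugs be changing uptake by damaging the actin ring? Calcium does affect osteoclast adhesion, and a broken seal could disable the ruffled border or let dextran reach it more easily. However, general damage should reduce uptake, whereas BAPTA-AM increases it. To mimic the rescue, BAPTA-AM would have to open the seal in roughly a fifth of all cells while leaving them actively endocytosing, and poor dextran access would have to be what limited uptake under calcitonin. That seems unlikely, since calcitonin itself tends to loosen the ring. Damage is more plausible with ionomycin or thapsigargin, but the conclusion hardly rests on those groups. The αvβ3 images should also reveal gross retraction.

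I also wonder whether BAPTA-AM raises uptake regardless of calcitonin, as there is no chelator-only group. It would need to add about 20 points by itself, and buffering calcium more often slows membrane traffic or leaves it unchanged. That group would sharpen the interpretation, but reversal of calcitonin's action is the likelier reading.

So I think the student can conclude that calcitonin inhibits dextran endocytosis and that the pattern supports a substantial role for intracellular calcium, with chelation reversing roughly two thirds of the inhibition. The calcium-raising drugs add no clear effect, which is compatible with an already near-maximal response but doesn't show that calcium alone is sufficient. The remaining gap between 45% and 55% could reflect incomplete buffering, another pathway such as cAMP, or experimental variation.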